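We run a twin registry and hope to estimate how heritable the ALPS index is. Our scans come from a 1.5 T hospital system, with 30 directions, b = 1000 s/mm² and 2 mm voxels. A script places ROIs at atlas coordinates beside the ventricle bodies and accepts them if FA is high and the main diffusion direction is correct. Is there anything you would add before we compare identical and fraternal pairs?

Each diffusivity your script reads blends all the fibres within a voxel. A few running left to right will boost Dxx while passing both acceptance tests, so twins could resemble each other in ALPS through shared tract layout.

Add a map of λ2/λ3, the middle eigenvalue divided by the least, and blank the colour FA image wherever it tops 1.8. Evidence across scanners is lacking, and noise increases this ratio, so confirm locally that crossings vanish and coherent tracts stay before fixing the threshold.

Have a rater who is blind to pairing choose the slice with the clearest bands and position 2 × 2 voxel ROIs in surviving, lesion-free blue and green tissue bilaterally. Calculate (Dxx,blue + Dxx,green) / (Dyy,blue + Dzz,green), and report heritability from both these and the script's ROIs. A weaker estimate after masking may point to inherited fibre architecture.

Values will fall partly by construction, possibly losing perivascular signal, while faint crossings and those below about 50° persist. Neither estimate demonstrates that glymphatic function is heritable.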